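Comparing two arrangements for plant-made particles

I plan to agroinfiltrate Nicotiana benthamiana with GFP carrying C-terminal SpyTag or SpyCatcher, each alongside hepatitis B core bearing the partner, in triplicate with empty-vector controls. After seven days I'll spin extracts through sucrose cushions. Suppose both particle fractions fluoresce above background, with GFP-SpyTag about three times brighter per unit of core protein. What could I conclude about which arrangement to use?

Your comparison depends on fluorescence reflecting attached GFP, so I would first consider whether one fusion folds less well. To explain the whole difference, GFP-SpyCatcher would have to be only a third as bright per molecule. GFP generally tolerates C-terminal fusions, SpyTag is only about 13 residues, and SpyCatcher is a small, separately folding domain. Maturation takes roughly an hour against seven days of expression, and both preparations do fluoresce. A modest difference is possible, but a threefold one is unlikely.

Free GFP could also contaminate the particle fraction, which empty-vector leaves would not reveal. However, these fusions are roughly 28 and 40 kDa and sediment at about 3 S, against roughly 80 S or more for cores. Little should cross the cushion, and carry-over would have to supply about two-thirds of the brighter signal to create the gap. That is unlikely with cleanly collected fractions.

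The remaining question is what limits loading. Spy coupling takes minutes to hours at micromolar concentrations, so there is ample time. The supply of GFP fusion or of accessible sites, at most a few hundred per particle, is more likely to run out. The difference could therefore reflect expression or tag accessibility, but either is a real part of how an arrangement performs in the plant and would not change your choice.

I would use GFP-SpyTag with SpyCatcher on the core. Both arrangements appear to work, and this one delivers about three times as much fluorescent cargo per unit of core under your conditions. That does not tell you the absolute occupancy, or guarantee the same ranking for another cargo. An anti-core blot showing shifted and unshifted subunits would confirm covalent coupling and estimate occupancy, while also letting you check that particle yield is adequate.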